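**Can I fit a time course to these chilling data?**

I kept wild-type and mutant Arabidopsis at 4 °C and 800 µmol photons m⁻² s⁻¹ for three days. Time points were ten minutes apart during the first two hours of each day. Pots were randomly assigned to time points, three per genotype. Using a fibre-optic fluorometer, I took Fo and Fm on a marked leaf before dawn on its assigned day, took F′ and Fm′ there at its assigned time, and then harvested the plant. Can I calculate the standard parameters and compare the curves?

**Accepted answer**

Yes. Close spacing becomes a concern when the same plants receive saturating pulses more often than hourly through days of cold and bright light. That can inhibit them and mimic cold injury, although the evidence is limited and the usual check is against plants pulsed only before dawn.

In your design, each plant had one predawn reading and one daytime reading before harvest, and the fibre delivered the pulse only to the leaf being measured. The ten minutes separate different plants, so no leaf accumulated a series of pulses. Keep all your time points and analyse them normally.

1. Inspect the traces to confirm that each pulse reached a plateau without overloading the detector.
2. Work out Fv/Fm = (Fm − Fo)/Fm for every plant. This describes its condition before that day's light.
3. Work out ΦPSII = (Fm′ − F′)/Fm′ from its daytime reading.
4. Work out NPQ = Fm/Fm′ − 1 with the same leaf's predawn Fm. This assumes that the probe position and instrument settings matched between readings.
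5. Plot the individual values against time since lights-on, with a panel for each day and a colour for each genotype.
6. Fit ΦPSII and NPQ against genotype, day, time and the interactions you care about. Use a smooth curve for time if the response bends. Each plant supplies one value per trait, so you need no repeated-measures term.
7. Check the residuals, then report the difference between genotypes with confidence intervals.

When you write it up, say that NPQ is relative to that morning's Fm and therefore excludes quenching carried over from earlier days. Showing predawn Fv/Fm beside the curves will help readers see whether the genotypes began each morning in different states.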